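Fragile attachments often give way during a procedure aimed at something else. Today's reading offered two examples.

During gel filtration, even modest salt can screen the charges holding two proteins together. The column dilutes and separates them, and the experimenter concludes that they do not bind, although they work together in culture medium.

When cells are repeatedly harvested from heart tissue in serum-free medium, the protease probably takes the dish's fibronectin too. New cells cannot grip, and the tissue looks exhausted. Each time, the method creates an apparent natural absence.

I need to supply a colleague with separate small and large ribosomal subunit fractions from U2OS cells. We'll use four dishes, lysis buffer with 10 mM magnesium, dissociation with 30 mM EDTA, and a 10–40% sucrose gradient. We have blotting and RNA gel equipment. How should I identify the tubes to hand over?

EDTA could act as the salt and protease do, because losing magnesium loosens rRNA and its hold on proteins. The gradient would then sort a marker away from its subunit, and I might discard the right tubes.

Specifically, RPS10 appears to come off essentially completely at this dose and remain near the top, while RPLP0 comes off in part. That rests on one human line, but is reason enough to choose RNA.

I'll keep every fraction from treated and untreated gradients, check that the ribosomes have dissociated, and select tubes by absorbance and intact 18S or 28S rRNA. Any protein marker must first match those profiles, and I'll tell my colleague to expect subunits lacking some proteins.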